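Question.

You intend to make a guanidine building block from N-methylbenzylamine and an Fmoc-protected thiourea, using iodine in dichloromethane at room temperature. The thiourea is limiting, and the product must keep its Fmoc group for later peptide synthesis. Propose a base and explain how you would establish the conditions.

Model answer. The reagent still to be chosen could react with the same limited intermediate as the substrate. Adding users to a fixed resource leaves each with less. Enzymes anchored together on yeast fat droplets can thus give less product than one anchored alone, probably through crowding of the surface.

The resource here is carbodiimide. An NH-bearing base could divert it and make N-methylbenzylamine appear a poor partner. With secondary morpholino amines, even hindered 2,2,6,6-tetramethylpiperidine (TMP) does this, supplying the major side products. The same is plausible here, but unproven.

I would therefore use tertiary N-ethylmorpholine, which forms no stable adduct and, in large excess, improves morpholino couplings without stripping Fmoc. I would pilot 5, 10 and 20 equivalents beside a TMP control, checking the control for thiourea plus 107.16 Da, and adopt the loading where the yield of Fmoc-protected product levels off.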